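When does dividing one measurement by another fail to cancel a nuisance? Microscopists track calcium with the dye Fura-2, taking the ratio of its glow under two wavelengths. The two signals can fade at different speeds, so the ratio drifts while calcium stays put. Any reference that moves for reasons of its own writes that movement into the result.

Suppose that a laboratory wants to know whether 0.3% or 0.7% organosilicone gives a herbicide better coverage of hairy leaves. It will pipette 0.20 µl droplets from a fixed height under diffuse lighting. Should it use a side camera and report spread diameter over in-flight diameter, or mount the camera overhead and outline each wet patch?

The first option trusts a measured reference to behave alike throughout. In-flight diameter stands where the second wavelength stood, and what disturbs it is air. Pipetted surfactant droplets can enclose bubbles, seemingly more often in richer mixtures. The swollen diameter lowers the ratio, so 0.7% could lose the contest while wetting more leaf.

Microscopists can fit their smooth drift and remove it. Bubbles vary from drop to drop, so here it is simpler to abandon the reference. Take the overhead view, measure area at a common time after the patches settle, and rank by that, keeping liquid volume equal. If readers expect a spreading factor, convert each area to the diameter of an equivalent circle and divide by 0.726 mm, the width of a sphere holding 0.20 µl.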